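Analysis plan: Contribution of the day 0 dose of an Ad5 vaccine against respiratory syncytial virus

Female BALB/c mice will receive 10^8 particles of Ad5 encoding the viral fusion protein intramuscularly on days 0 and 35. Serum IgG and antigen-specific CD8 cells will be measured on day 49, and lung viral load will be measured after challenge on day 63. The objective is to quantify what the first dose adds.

Matched arms will receive vaccine/vaccine (A), buffer/vaccine (B), empty Ad5/vaccine (C) or buffer/buffer (D, the challenge baseline). The primary estimate will be A − B in mean log values. A − C will represent only the antigen's contribution. It usually overstates total benefit, because earlier Ad5 impairs antibody and CD8 responses to subsequently encoded antigens.

Published findings conflict, and antibodies are occasionally enhanced. The analyst must therefore verify the vector's effect here by estimating C − B separately for IgG, CD8 cells and lung load, using two-sided tests and 95% confidence intervals.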